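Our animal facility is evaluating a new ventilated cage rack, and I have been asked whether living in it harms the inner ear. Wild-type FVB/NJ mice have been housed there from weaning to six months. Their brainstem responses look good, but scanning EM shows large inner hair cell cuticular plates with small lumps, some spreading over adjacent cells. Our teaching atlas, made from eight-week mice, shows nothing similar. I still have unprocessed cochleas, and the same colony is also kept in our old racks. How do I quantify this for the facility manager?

Start with six-month mice from the old racks, because your conclusion depends chiefly on them. In this strain, normal plates can enlarge and gain a small knob by about four months, then extend over supporting cells by six. Scoring against the atlas could blame the rack for the animals' age.

1. Test hearing in the old-rack mice and prepare their cochleas exactly as you did the others. Use several animals per group, and reserve tissue for sectioning and labeling.

2. Image matching cochlear positions at one viewing angle, with housing concealed. Record each inner hair cell's apical area and, separately, whether it has a knob.

3. Write your criteria from the six-month controls. If a rule marks many of their cells as damaged, it is probably measuring age and needs revising.

4. Look inside questionable plates by transmission EM of radial sections, since normal enlargement and swelling can look alike from above. Dense, uniform material is normal even in an overhang. A discontinuous plate, or one shifted to the cell edge with the apex protruding into the scala media, indicates pathology.

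5. Label actin, spectrin and microtubules for confocal imaging. The first two should fill the plate except at the former kinocilium site, with microtubules around the rim. Central holes containing microtubules suggest remodeling. This distinction is established only up to two months, so check it in your older controls first.

6. For each mouse, divide affected cells by cells examined, once for plates and once for bundles. Compare racks, and plot both fractions against response amplitude loss at the matching frequency. Good responses alone cannot show that plates are unchanged.

If the groups agree inside and out, report no detectable rack effect on these measures. The normal change has been described in just one colony, and its size, cause and exact onset are unknown. Add it to your atlas once your controls confirm it, without extending it to outer hair cells or other strains.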